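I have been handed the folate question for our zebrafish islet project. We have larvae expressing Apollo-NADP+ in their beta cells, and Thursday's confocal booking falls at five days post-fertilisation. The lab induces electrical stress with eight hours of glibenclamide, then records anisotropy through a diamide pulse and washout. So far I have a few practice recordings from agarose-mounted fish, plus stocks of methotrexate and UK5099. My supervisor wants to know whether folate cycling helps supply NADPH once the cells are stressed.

I should keep all eight hours of stress, add methotrexate for only the last hour, and look at where recovery levels off.

Stress appears to enlarge the NADP+ pool while recruiting folate cycling to reduce it. A late block leaves that extra NADP+ oxidised, which lowers anisotropy. Dosing both drugs in the morning would erase the effect, possibly because prolonged methotrexate also inhibits NAD kinase and the extra pool never forms. Shortening everything could leave the cells unadapted.

Here is my plan for Thursday.

1. I will start 20 µM glibenclamide eight hours before each recording and add 50 µM methotrexate or vehicle at hour seven, staggering the fish.
2. I will include eight-hour co-treatment, unstressed controls with and without methotrexate, and final-hour 200 µM UK5099 as a positive control for slowing. Each group needs 10 to 15 fish, so I must book more sessions.
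3. I will record five minutes of baseline, five in 10 mM diamide and ten of washout. Those timings come from microfluidics, so I must first confirm that, in agarose, oxidation levels off and unstressed fish recover in about five minutes.
4. I will fit each phase separately with a free endpoint. With r as anisotropy, the plateau shift is r(20 min) − r(5 min). Half-time is the time to half of that fish's own recovery.
5. I will compare absolute baselines and the depth and speed of the diamide drop, and check that an unresponsive sensor variant stays flat.

Stress should lengthen the half-time, and UK5099 should lengthen it further. Late methotrexate should instead leave stressed fish below baseline with a half-time like vehicle, so rate alone would miss it. I will size that deficit in a pilot. The evidence is pharmacological, and I would need to measure NADP pools before asserting the NAD kinase explanation.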